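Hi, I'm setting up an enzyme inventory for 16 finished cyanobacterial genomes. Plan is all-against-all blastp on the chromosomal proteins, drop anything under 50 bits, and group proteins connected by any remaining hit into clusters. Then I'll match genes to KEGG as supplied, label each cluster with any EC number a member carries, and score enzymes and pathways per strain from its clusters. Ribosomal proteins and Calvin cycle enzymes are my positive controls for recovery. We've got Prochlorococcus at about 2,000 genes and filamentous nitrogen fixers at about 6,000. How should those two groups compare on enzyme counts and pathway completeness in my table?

They will probably look much more alike than they really are, with inflated counts and falsely complete pathways, especially in Prochlorococcus. Joining proteins through any 50-bit hit lets shared domains and fusion proteins chain unrelated families into huge clusters. Each cluster then inherits every member's EC numbers, so a strain with just one member gets credited with them all, including enzymes found only in the nitrogen fixers. The larger genomes should still lead, but genuine losses in Prochlorococcus will be hidden. Your positive controls will pass because every strain has them. Build orthologue groups with alignment coverage requirements, assign ECs per gene, and check that nitrogenase scores as absent in Prochlorococcus.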